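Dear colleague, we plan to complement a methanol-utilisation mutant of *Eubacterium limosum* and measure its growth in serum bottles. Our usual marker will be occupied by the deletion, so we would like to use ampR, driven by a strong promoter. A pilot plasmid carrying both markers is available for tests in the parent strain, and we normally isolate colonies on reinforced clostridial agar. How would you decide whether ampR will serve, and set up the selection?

Whenever a borrowed marker is assessed in an unfamiliar host, the choice of test conditions becomes part of the verdict. A gene may look inert with one antibiotic on plates and still be useful with a chemical relative, or in liquid.

If you reached for ampicillin agar, you would probably see no protection and start hunting for another marker unnecessarily. In *E. limosum*, ampR fails there, but allows growth in broth with up to about 5 µg/ml ampicillin. It also gives a slim window on carbenicillin plates, roughly 15–25 µg/ml. I can't tell you why, as carbenicillin's greater stability hasn't been shown to explain it.

Include carbenicillin and broth from the outset, and keep ampR in contention until you have seen both. Compare the parent with and without the pilot plasmid at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml of each drug. Don't thin that to threefold steps, which could pass over the window. Do it on your agar and again in the serum-bottle medium, since my figures are only a guide and the bottles may need a different drug or dose. Choose conditions that completely stop the plasmid-free cells while the carrier still grows. Then transform the mutant, trying 20–25 µg/ml carbenicillin first unless your titration says otherwise. Plate a no-DNA control alongside, and confirm the plasmid in your colonies before starting growth curves.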